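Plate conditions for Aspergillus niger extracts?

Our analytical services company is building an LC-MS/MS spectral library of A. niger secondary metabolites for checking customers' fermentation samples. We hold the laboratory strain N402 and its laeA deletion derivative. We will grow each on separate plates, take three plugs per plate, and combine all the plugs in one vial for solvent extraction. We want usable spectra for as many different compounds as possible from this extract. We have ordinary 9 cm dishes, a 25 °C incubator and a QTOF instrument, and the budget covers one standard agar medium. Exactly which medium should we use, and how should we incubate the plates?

Since you want breadth from one extract, the medium needs to support many pathways at concentrations high enough for clean fragmentation. Minimal agar gives a tidy background but generally a thinner harvest. The serious candidates are Czapek yeast autolysate agar and yeast extract sucrose agar, known as YES. Both suit A. niger, but the high sugar and rich nitrogen supply of YES favour dense growth and abundant secondary metabolites. Its sugar background mostly elutes early on a reversed-phase column, so it should cost you few spectra.

I considered whether the deletion strain undermines the pooling. Losing LaeA lowers some products and can raise others, so mixing may dilute a compound unique to one strain about twofold. That is usually tolerable on a QTOF, and you may gain compounds the parent barely makes. You also lose track of which strain made what, but a spectral library does not need that information.

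Light influences development and secondary metabolism, partly through the velvet complex to which LaeA belongs. However, you are collecting compounds without trying to measure a strain difference, and I see no firm reason to expect illumination to increase the total. Darkness is reproducible and protects light-sensitive pigments. Aeration is easily supplied by ordinary vented lids.

Timing is the remaining trade-off. Very young colonies are short of late products, while prolonged incubation dries the agar and allows degradation. A week at 25 °C gives a mature, sporulating centre and a younger margin, so your three plugs can cover several developmental stages.

Use YES agar, containing 20 g yeast extract, 150 g sucrose, 0.5 g magnesium sulfate heptahydrate and 20 g agar per litre, with standard zinc and copper trace supplementation. Pour 20 mL per dish, inoculate at three points, and incubate unsealed in darkness at 25 °C for seven days. Take plugs from centre, middle and margin, then pool as planned. Expect broad coverage, though I am only moderately sure YES is the very best medium.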